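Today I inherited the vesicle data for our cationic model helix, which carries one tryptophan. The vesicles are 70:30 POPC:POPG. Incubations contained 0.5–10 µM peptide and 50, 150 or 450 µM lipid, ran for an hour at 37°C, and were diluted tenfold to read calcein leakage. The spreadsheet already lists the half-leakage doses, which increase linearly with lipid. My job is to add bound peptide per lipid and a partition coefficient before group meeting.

A quick answer could put far too much peptide on the membrane. Fitting those doses to P = x(L + W/K) would fill both columns, with P as total peptide, L as lipid, x as bound peptide per lipid, W as water concentration and K as the mole-fraction partition coefficient. But this equi-activity fit gives apparent values, and its K can be severalfold higher than a tryptophan measurement, even approaching an order of magnitude. Straightness is no protection. Perhaps this is because leakage records irreversible escape after insertion and defect formation, while fluorescence counts peptides by their surroundings. The cause is unproven and the evidence slim, so I cannot just divide by some factor.

Nor can I assume that everything binds, since that requires L far above W/K. I need the free concentration.

1. I will make dye-free samples covering 0.5–10 µM peptide at all three lipid levels, the concentrations before dilution. They get the same buffer and the full hour at 37°C.
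2. I will excite at 280 nm, record complete emission spectra under stirring, and subtract the corresponding vesicle blanks.
3. I will fit peptide in buffer, at known concentration C, with a log-normal band of amplitude A₀, expecting a peak near 355 nm.
4. I will fit every sample with two log-normal bands. The free one keeps its reference position and width, leaving only amplitude A adjustable. The bound one varies in amplitude, position and width, so I need no fully bound standard.
5. I will calculate free peptide F = CA/A₀, then x = (P − F)/L and K = xW/F, using molar units and W = 55.3 M.
6. I will confirm that the bound band is blue-shifted, around 330–335 nm if buried, and that x lies between zero and P/L. Dynamic light scattering at these concentrations will test for aggregation.

The group will get a table, with interpolation between measured points, because K can go up and then down along either concentration axis.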